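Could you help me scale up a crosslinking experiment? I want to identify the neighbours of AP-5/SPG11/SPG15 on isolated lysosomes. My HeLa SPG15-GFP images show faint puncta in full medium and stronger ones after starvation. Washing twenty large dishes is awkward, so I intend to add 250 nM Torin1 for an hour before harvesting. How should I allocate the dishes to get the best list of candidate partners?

Starvation releases mTORC1 from lysosomes, whereas Torin1 traps it there. Within your hour, the drug should drive your complex below its fed level, depleting the material you want to crosslink. Competition for Rags is a plausible but unproven explanation.

Starve most dishes, and keep matched fed controls plus a Torin1 set as a depleted comparison. Rapamycin would cause the same problem. The size of the loss is uncertain, so first stain pilot coverslips for GFP, mTOR and LAMP1. Count SPG15 puncta at one threshold, including empty cells, and scale up once starvation exceeds vehicle.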